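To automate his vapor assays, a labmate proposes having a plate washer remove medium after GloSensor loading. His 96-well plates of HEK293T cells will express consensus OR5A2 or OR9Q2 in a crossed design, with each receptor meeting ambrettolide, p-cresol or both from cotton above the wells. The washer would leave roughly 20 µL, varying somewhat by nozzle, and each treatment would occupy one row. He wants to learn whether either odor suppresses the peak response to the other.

The washer step should go. Both receptors lose about two thirds of their vapor peak when the medium is cut from 50 to 20 µL, leaving much less signal in which to detect suppression. Nozzle differences add a second problem. If the mixture row ends up shallower than the single-odor row, its weaker response will look like the very inhibition he is seeking. Replicates along that row could all share the error, so their agreement would offer no protection.

He can still automate the work. He should program a calibrated dispenser to deliver 50 µL of loading medium into freshly emptied wells, and leave it there through the recording. Unstimulated wells need that same amount. Treatments should also be scattered across rows, so that no nozzle is tied to one condition.

The cotton must sit clear of the medium, with nonvolatile forskolin on a few pieces to expose any leakage. With those changes, he should run the plate, subtract the blanks at each reading, and compare mixture peaks with single-odor peaks.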